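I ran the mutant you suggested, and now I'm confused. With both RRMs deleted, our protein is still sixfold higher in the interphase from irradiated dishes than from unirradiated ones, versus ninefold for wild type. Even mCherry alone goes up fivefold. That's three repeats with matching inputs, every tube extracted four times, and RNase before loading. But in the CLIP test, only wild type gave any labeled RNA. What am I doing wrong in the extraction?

Probably nothing. Irradiated interphases carry more free protein along with the crosslinked complexes, even after repeated extraction, so separately extracted controls underestimate background. The mutant is essentially at the mCherry background, consistent with CLIP, which supports RRM-dependent binding.

Less likely, abundant proteins crosslink incidentally to RNA or aggregate under UV.

To test for attached RNA, split a washed, resolubilized interphase, treat half with RNase A/T1, and blot both halves, with nucleolin as a positive control. Crosslinked RNA retards a protein, so digestion should strengthen its normal band. Digesting every sample hides this difference.

Equal bands, which I expect for mCherry and the mutant, mean mostly free protein. If mCherry strengthens, lower expression and try a half and a quarter of the UV dose. To quantify enrichment by mass spec, mix SILAC-labeled irradiated and unirradiated cells equally before extraction, so both share the same background. Free protein can mask a real shift, so if wild type barely changes, rely on CLIP, normalized to immunoprecipitated protein.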